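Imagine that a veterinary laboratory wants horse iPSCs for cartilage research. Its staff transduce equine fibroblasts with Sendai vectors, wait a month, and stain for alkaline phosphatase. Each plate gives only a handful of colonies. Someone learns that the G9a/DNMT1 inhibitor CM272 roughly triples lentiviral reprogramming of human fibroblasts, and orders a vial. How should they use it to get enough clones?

Most of you would add it after transduction and seed some spare plates, assuming that the worst outcome is a small loss. But you could lose every colony.

Think about the division of labour. The vector supplies the factors, and CM272 helps them bind chromatin. With lentivirus, you get more colonies from the same transgene expression. But CM272 also turns on type I interferon response genes, and Sendai has to keep copying its RNA in those very cells. Shut that down and the drug has nothing left to help. Your spare plates suffer the same fate.

So choose the vector first. If you must keep Sendai, leave the drug out. If you want the drug without integration, transfect episomal plasmids and treat afterwards. If integration is acceptable, use inducible lentivirus and treat for the 48 hours directly before doxycycline. Leave no gap, since the H3K9me2 mark returns within two days.

Could you pretreat, wash, and then add Sendai? That is untested, and the antiviral genes would already be on.

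Next, find your dose. Begin at 200 nM for 48 hours, and titrate until H3K9me2 falls relative to total H3 while the cells keep dividing. Even a modestly higher dose can slow growth badly.

Now, the evidence for failure is limited, interferon is only the probable cause, and applying this to horses is a precaution. So measure OAS1, MX1 and MX2 after treatment. If they rise, base Sendai production entirely on untreated wells and confine the combination to a pilot of three wells per arm. Follow vector RNA and viability through week one. Healthy cells losing vector RNA would point to antiviral restriction rather than toxicity.

Finally, around day 30, divide colonies by cells seeded and compare with vehicle, using the same horse and vector. Where the drug helps, expect more colonies on the usual schedule.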